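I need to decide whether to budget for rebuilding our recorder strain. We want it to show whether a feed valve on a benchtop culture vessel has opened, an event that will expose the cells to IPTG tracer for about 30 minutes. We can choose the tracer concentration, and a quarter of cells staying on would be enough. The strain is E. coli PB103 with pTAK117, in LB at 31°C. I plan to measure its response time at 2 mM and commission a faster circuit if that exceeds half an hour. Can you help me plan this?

Your present strain is likely to do the job, and the proposed test would lead you to reject it. Although 2 mM is adequate for continuous induction, it leaves a 30-minute event unrecorded. With 10 mM, you can expect roughly a third to a half of cells to switch, which clears your target. Base the budget on the following measurements.

1. Split one culture across 2, 5, 10 and 20 mM IPTG, with exposures of 15, 30 and 60 minutes at each. Add any other concentration you expect in the vessel after the feed is diluted. Keep the full range, because 5 mM can give nothing, and going beyond 10 mM may add little even with many cells still off.
2. Carry along an uninduced culture and a continuously induced one. Also pulse a construct that lacks the feedback repressor, to show that a lasting signal requires the memory circuit.
3. End each pulse with two washes, then regrow for three hours without IPTG. If the feedback-free cells remain on, first try extra washes or longer regrowth.
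4. Count the fraction on among at least 500 cells per condition. Take your cutoff from the uninduced cells. Pulsed cells can be three to four times dimmer than continuously induced ones, so a cutoff based on the bright control could discard real records.
5. Follow the signal under the vessel's growth conditions until the time you would normally sample. In dividing cells it can fade after a day, though it can last up to two with subculturing every three hours.
6. Write down each minimum exposure with its dose, switched fraction and time since washout.

Hold off on commissioning a new circuit, and design the feed to give the cells 10 mM IPTG while the valve event lasts.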